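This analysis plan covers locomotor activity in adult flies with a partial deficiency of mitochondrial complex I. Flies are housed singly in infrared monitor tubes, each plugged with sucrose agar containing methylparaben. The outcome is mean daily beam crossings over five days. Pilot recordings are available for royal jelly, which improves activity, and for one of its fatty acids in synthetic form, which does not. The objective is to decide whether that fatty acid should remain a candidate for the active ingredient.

No decision to reject or reformulate the candidate will precede testing without methylparaben (nipagin). This preservative can impair mitochondria and, combined with a mildly toxic preparation, could conceal a benefit despite royal jelly's success. Comparisons on standard plugs alone cannot detect that interaction.

Mutants and healthy controls will receive vehicle, fatty acid or royal jelly on fresh plugs with and without methylparaben. Dose and delivery will stay fixed. Each condition will start with five independent cohorts, whose means will serve as replicates. Microbial growth will be logged.

Benefit will be defined as supplemented activity minus vehicle activity on the same medium. The primary estimate will be the candidate's benefit in mutants without methylparaben minus its benefit with it, reported with a 95% confidence interval. Reduced activity or survival in healthy flies will flag adverse effects.

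Equal gains across diets after removal will indicate simple relief of toxicity. Continued failure will prompt checks of purity, dose, uptake and combinations. Masking remains a hypothesis here, since existing evidence concerns survival in a single mutant.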